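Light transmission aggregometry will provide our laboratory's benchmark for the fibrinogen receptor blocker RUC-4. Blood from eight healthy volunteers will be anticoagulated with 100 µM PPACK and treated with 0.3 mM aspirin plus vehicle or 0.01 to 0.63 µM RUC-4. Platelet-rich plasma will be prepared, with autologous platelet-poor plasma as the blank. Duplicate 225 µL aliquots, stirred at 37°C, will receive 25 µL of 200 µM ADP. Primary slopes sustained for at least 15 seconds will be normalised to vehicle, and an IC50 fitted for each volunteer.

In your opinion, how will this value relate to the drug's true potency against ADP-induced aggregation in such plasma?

Let's start with what aggregometry was built on: citrated plasma containing responsive platelets and fibrinogen, which clears as clumps form and does not clot. Our plasma has those properties, since PPACK inhibits thrombin. It also keeps physiological calcium and magnesium. That matters because RUC-4 competes with magnesium at the receptor's binding site, so citrate would flatter its potency. We avoid that bias here.

Could the primary slope tell a different story from the final extent? We are adding ADP to a final 20 µM, a strong stimulus that gives a brisk primary response even with aspirin. That response needs fibrinogen bridging, exactly the step being blocked. Extent also reflects later stabilisation, disaggregation and optical saturation, so its IC50 may differ somewhat. For slope to mislead badly, inhibition would have to develop or fade substantially during the trace, which is unlikely with a small, reversible blocker already equilibrated with the platelets. Aspirin is also present in the vehicle control, so we do not credit its effect to RUC-4.

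Then we check the concentration axis. Adding ADP dilutes the drug by 10%, which is minor across a 63-fold dose range. Dosing whole blood also means that plasma concentration need not equal the nominal dose. Complete exclusion from red cells would raise it roughly 1.7-fold, while entry into cells and platelet binding would reduce that difference. The same distribution occurs in circulating blood, so this mainly determines how we label the number.

We should expect the IC50 to be a fair measure of RUC-4's potency against ADP-induced aggregation in this plasma, and a sound benchmark. We would report it as the concentration added to blood that halves the primary slope with PPACK, aspirin and 20 µM ADP, measuring plasma drug levels only if we need it expressed as a plasma concentration.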